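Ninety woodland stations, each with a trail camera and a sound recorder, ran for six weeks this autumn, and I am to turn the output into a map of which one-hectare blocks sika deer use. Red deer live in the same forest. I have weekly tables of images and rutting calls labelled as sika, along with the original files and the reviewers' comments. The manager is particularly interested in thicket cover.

A quick merged analysis would mark unused blocks as used and could blur the thicket effect, because calls travel and blurry red deer can pass for sika. I will grade records individually, treating diagnostic images as certain and poor images and calls as uncertain. Images and calls each need their own true and false detection probabilities: P(record) = z·p + (1−z)·f, with z indicating use. Certain images get f = 0, anchoring the blocks from which p is learned. If those are rare, I must check how much the priors drive f.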